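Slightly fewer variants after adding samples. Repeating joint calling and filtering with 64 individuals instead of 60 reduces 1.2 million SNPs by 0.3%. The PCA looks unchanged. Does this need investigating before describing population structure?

No, you can go ahead and describe the population structure. A 0.3% drop is about 3,600 SNPs out of 1.2 million, which is an ordinary consequence of repeating joint calling and filtering.

Adding individuals usually increases the raw variant count, but the filtered count can move either way. Allele frequencies, missingness, depth and site quality are all recalculated, so borderline sites cross thresholds. For example, six copies of an allele pass a 5% frequency cutoff in 60 diploids but fail it in 64.

Provided the four new individuals passed your usual depth, missingness and relatedness checks, there is nothing more to chase. Use the 64-sample call set throughout, and report its filters and final SNP count.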